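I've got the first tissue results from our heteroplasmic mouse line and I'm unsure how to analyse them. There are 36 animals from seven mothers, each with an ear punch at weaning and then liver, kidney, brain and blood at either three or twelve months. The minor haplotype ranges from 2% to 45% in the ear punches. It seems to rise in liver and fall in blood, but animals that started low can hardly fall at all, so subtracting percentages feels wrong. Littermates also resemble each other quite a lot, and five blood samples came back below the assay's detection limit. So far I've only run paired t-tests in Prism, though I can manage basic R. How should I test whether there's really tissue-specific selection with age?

Use a mixed model on the logit scale. For each sample, calculate shift = logit(tissue fraction) minus logit(ear fraction), using qlogis in R. Constant selection changes log odds steadily, which solves your floor problem: 4% to 2% is about the same shift as 40% to 25%.

With lmerTest, start from shift ~ tissue * age + (1 | mother) + (1 | mouse), with age as a factor and unique mouse IDs. The random effects handle related animals and repeated sampling. The interaction tests whether tissues diverge with age. Then use emmeans to compare twelve with three months within each tissue, reporting confidence intervals and Holm-adjusting across the four tests. Seven mothers will give only a rough maternal variance, but keep the term.

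Don't drop the five blood samples or call them zero, since they may be your strongest declines. For a first pass, substitute half the detection limit, then repeat with the limit and a tenth of it. For the final analysis, especially if those disagree, fit the model in brms with them left-censored at logit(limit) minus logit(ear).

Plot shift against age by tissue, coloured by mother, and check that families span both ages. Ear can itself shift before weaning, so the age comparison is better evidence of selection than a nonzero shift alone. Drift widens the scatter, whereas selection moves animals consistently in one direction.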